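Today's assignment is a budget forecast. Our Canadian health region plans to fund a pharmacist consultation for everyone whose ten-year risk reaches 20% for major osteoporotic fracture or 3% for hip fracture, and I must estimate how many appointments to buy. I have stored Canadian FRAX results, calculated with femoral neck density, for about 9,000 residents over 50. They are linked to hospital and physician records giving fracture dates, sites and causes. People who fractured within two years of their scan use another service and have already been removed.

The budget depends on a count above a cutoff, so scores that run low near that cutoff will leave us short of appointments. These will run low for two groups. FRAX knows that someone has fractured, but not where or how often, and bone density does not make up the difference for people with old clinical vertebral fractures or several old fractures.

So the linked records come first. I need to collapse repeated claims for one injury into one event, keep clinically diagnosed low-trauma events, and drop those of the skull, neck, hands, ankles and feet. I will mark the clinical vertebral ones. Wherever a qualifying event exists, I will verify that the stored score used yes for prior fracture, and rerun it otherwise.

Now for the step that moves the forecast. Residents with at least two events, at any qualifying sites, get major risk × 1.3 and hip risk × 1.7. Residents whose sole event is vertebral get major risk × 1.3, with hip risk unchanged. Nobody gets the 1.3 twice. One hip fracture, one other fracture or no fracture means that the stored score stands.

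I count eligible people after that. As a check on my code, residents with multiple fractures should start qualifying at stored values of about 15.4% for major fracture or 1.8% for hip. Anyone passing both cutoffs needs only one appointment.

Finance should also see the uncertainty. I will show the unadjusted count alongside mine and vary the hip factor from about 1.3 to 2.1, since it is loosely pinned down. The factors have been checked only internally, in a largely female referral population, and may overstate the excess after exactly two fractures. If our older scans have ten years of follow-up, I can test each history group by dividing cumulative fracture incidence, with death as a competing risk, by mean adjusted probability. The ratios should be close to one.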